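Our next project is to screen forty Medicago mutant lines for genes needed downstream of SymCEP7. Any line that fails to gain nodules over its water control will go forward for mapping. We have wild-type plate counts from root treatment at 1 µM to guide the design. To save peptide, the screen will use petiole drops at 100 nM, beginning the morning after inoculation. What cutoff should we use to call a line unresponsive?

Nodule counts in such a screen reflect how much peptide reaches the shoot receptor and whether the resulting signal arrives while roots are susceptible. Petiole drops avoid the root's uptake barrier, which probably explains why their promoting range is just 10 pM to 10 nM. At 100 nM even wild type should look unresponsive, and returning to 1 µM would reduce and slow nodulation. No cutoff could rescue either screen.

Calibrate wild type first, testing each tenfold dilution between 1 µM and 1 pM against water. Expect to choose 10 nM. Apply 10 µl at four days of age and refill daily for five days. Move the first drop to inoculation itself. You do not need the 48-hour head start used for roots, but the limited evidence suggests that next-day dosing fails, which your pilot can check.

Include wild type and cra2 in every batch, with around 24 plants per treatment. Accept batches only when wild type gains nodules by day 14. Shortlist lines whose gain is significantly smaller, using the genotype-by-treatment interaction. Before mapping, retest them at lower doses, since a hypersensitive line might also show no gain.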